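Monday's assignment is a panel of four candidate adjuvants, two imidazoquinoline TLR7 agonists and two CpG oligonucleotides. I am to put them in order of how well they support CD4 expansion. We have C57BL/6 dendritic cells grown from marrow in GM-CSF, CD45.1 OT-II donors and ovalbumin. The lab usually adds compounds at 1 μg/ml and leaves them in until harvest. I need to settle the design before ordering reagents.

With the compounds left in, I'll be measuring stimulation and suppression at once. The dendritic cells will make NO and PGE2, and the protein response could fall almost to nothing for all four. I must therefore order indomethacin as well as L-NMMA. L-NMMA by itself would hardly help while PGE2 is still being made.

I'll use 96-well plates with 1×10^4 dendritic cells and 5×10^4 CFSE-labelled T cells per well. Vehicle and each candidate go in with or without 25 μg/ml ovalbumin, so I can also see antigen-independent killing. The essential step is splitting all of these at setup into solvent, 40 μM L-NMMA, 10 μM indomethacin and both. An extra uninhibited row gets 0.1 μM cognate peptide, in case I need a stronger stimulus to tell the candidates apart.

On day four I'll take supernatant for Griess nitrite and for PGE2 and IFN-γ ELISAs, then record division, live numbers and dead CD4 cells. Poor rescue would send me back to titrate the drugs against leftover mediators. Every response gets divided by its own arm's antigen-only value, because that baseline rises with the inhibitors.

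What do I hand in? I need two columns. One is stimulation under double inhibition. The other is suppression without drugs, supported by death, nitrite and PGE2. A candidate could top the first column and still disappoint in mice, and heavy suppression would make me suspect just that. There is too little evidence to treat this as a rule, so I'll test it.

First I'll check whether duration and precursor number change the picture, keeping 5×10^3 T cells on 1×10^5 dendritic cells for a fortnight with medium changes. I'll spike in congenically distinct reference cells at harvest and multiply the number added by the ratio of target to reference events. Then I'll immunise mice and read expansion around day eleven, since day four can hide differences. The inhibitors stay in the dish, as I have no grounds to expect a benefit from systemic dosing.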